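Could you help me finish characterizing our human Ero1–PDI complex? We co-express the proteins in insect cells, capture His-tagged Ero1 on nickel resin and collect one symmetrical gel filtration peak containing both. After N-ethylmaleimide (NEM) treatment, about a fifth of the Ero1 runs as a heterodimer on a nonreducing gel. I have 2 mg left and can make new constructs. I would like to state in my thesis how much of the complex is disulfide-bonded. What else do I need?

Above all, you need a complex made with PDI Cys400 changed to alanine, because your figure could be severalfold too low. Cys400 is the resolving cysteine of the site that bonds to Ero1. It appears to be shielded from NEM while the complex is folded, then cuts the link during denaturation, even with NEM in the tube. That shielding is inferred from trapping and mutagenesis, without a structure to confirm it. Longer or stronger blocking is unlikely to change anything.

1. Run your peak on a reducing gel and determine the molar ratio of PDI to Ero1. A ratio near 1:1 with only a fifth linked should make you suspect breakage.
2. Purify the Cys400 mutant complex by the same route. Should Ero1 fold badly, supply another isomerase that does not co-purify.
3. Make the resolving mutation in the other active site as a separate construct. Trust only an adduct that migrates with your wild-type heterodimer, since the wrong mutation can capture a non-native species.
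4. Incubate the preparations side by side in 20 mM NEM for 10 minutes at room temperature. Add nonreducing SDS buffer and heat at 95°C for 5 minutes.
5. Load equal amounts of reduced and nonreduced material, and compute 1 − (nonreduced Ero1 monomer intensity ÷ reduced Ero1 monomer intensity). A jump to mostly linked implicates Cys400.
6. Replace the suspected linking cysteine in Ero1. Stable Ero1 that no longer carries PDI suggests that the disulfide holds them together.

While you are cloning, try acid quenching before denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat at once. Neither is established as quantitative here, so another low number would not prove noncovalent binding.

In the thesis, write "at least a fifth" and put the stoichiometry and mutant result next to it. The mutant may overstate native linkage by preserving a normally short-lived bond.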